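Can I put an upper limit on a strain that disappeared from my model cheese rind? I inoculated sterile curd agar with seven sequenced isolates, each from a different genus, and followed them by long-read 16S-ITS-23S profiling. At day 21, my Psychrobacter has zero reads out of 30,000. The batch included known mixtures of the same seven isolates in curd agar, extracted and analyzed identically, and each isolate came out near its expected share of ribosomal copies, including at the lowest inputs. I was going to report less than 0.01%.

Yes, that figure is reasonable.

The time to distrust this calculation is when nobody knows how well the missing organism is recovered. Long ribosomal amplicons can then show nothing for a genus holding a tenth of the community, despite finding it elsewhere, and plenty of reads offer no protection. Reports differ on how common that is, which is why each lab should check with known mixtures.

Your mixtures are that check. You started from sterile medium, so the Psychrobacter in question is the very isolate you measured, in the same material and through the same processing. Its relative recovery, r, is about one.

The 95% upper bound is therefore 3/(N × r) = 3/30,000, or about 0.01%. You don't need a second assay to support it.

You could write: "Psychrobacter was not detected among 30,000 reads at day 21, giving an approximate 95% upper limit of 0.01% of ribosomal copies. Recovery was verified using defined mixtures of the inoculated isolates." A few cells could persist below that level, so avoid calling it extinct.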